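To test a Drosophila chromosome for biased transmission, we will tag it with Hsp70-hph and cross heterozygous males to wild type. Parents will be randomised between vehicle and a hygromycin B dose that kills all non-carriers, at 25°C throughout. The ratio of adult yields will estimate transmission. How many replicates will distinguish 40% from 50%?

Comments. Escapers would be the usual objection, but your dose leaves none.

The difficulty is that survival stands in for inheritance, while the protective gene receives no inducing signal. An unprompted gene may protect only some of its owners, probably because output is marginal. Each dead carrier here would be scored as a chromosome never transmitted, so fair segregation could look biased. Replication would only make that error more precise.

Unheated Hsp70 can support G418, puromycin and blasticidin selection but fail with hph, and the insertion site matters as well. Settle this before choosing a sample size.

1. Pilot the cross and non-carriers across doses and vehicle, heated and unheated, with four vials each.
2. Heat at 37°C for 30 minutes on days 1, 3, 5 and 7.
3. Genotype vehicle progeny by PCR, so that carrier survival is measured without assuming 50% transmission.
4. Take the lowest fully selective dose that spares carriers, and calculate replicates from the variation under those conditions.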